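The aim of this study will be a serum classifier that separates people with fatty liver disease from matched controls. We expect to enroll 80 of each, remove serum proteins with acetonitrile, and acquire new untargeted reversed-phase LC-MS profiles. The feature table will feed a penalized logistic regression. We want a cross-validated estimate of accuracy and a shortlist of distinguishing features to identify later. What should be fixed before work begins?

Extraction will be fixed first, because both deliverables depend on it. Serum brought to 1% formic acid before acetonitrile is measured more reproducibly, principally in positive mode. This pretreatment can improve cross-validated classification, and it largely changes which features distinguish the groups. Starting with plain acetonitrile would mean noisier inputs and a shortlist that might not survive a later switch. Acidifying completed extracts would only partly reduce the noise and would add no signal.

We will mix 50 µL of serum with 5.6 µL of 10% aqueous formic acid, hold contact time constant, and precipitate with four volumes of cold acetonitrile. Blanks and pooled controls will be handled identically. The two extractions will never be combined in the dataset, since a model could learn preparation in place of disease.

Cases and controls will be randomized across batches. Scaling, feature selection and tuning will take place within the training folds, and accuracy will come from the held-out folds. We will report the shortlist together with its extraction protocol and require the same pretreatment for all validation sera.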